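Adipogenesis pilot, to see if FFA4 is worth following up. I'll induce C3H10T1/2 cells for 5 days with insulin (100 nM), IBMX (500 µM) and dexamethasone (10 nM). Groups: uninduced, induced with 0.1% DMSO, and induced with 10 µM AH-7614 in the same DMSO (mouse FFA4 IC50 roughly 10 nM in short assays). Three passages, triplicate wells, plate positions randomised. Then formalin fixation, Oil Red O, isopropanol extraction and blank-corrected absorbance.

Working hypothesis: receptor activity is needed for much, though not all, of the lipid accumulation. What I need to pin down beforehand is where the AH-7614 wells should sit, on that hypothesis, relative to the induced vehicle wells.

The prediction depends on whether a dose that works in minutes still blocks the receptor over five days. Your 10 µM is about 1,000 times the short-assay IC50, but AH-7614 is lipophilic, and serum, plastic and accumulating fat will all take some up. As a rough estimate, 90 to 99% sequestration would leave 100 nM to 1 µM free, still 10 to 100 times the IC50. The receptors themselves can't deplete it, since a millilitre holds 10 nmol of compound against probably less than a picomole of receptor. Free drug would have to fall about a thousandfold before blockade dropped to half. Even at the pessimistic end of binding, that needs three or more half-lives of degradation as well, so redosing at each medium change should keep you covered.

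The opposite concern is that 10 µM reduces cell number or acts on something else, which would also lower extracted dye. The binding that eats into your margin also limits that exposure, and losing half the signal through cell loss should leave a visibly thinner monolayer. Look at the wells before extraction. Subtler off-target action is a question for follow-up with an inactive analogue or knockdown, and it doesn't change what your hypothesis predicts.

On that hypothesis, the AH-7614 wells should sit clearly below the induced vehicle wells but above the uninduced ones. Judge them on the induced increment, because uninduced cells retain some dye even after blank correction. Calculate treated minus uninduced, divided by induced vehicle minus uninduced. A reasonable reading of "much, though not all" is roughly 0.2 to 0.5, although the hypothesis doesn't fix an exact value. For example, if uninduced wells read 0.10 and induced vehicle wells 0.50, you would expect about 0.18 to 0.30. That result, with intact monolayers, would justify following up FFA4.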